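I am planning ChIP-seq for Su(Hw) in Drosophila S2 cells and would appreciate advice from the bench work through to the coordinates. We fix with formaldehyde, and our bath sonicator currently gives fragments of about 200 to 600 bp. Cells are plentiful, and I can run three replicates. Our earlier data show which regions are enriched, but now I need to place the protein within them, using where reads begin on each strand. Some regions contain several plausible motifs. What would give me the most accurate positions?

The most important choice is to build ligation libraries from the sonicated ends. You may hear that on-bead tagmentation, or ChIPmentation, sharpens peaks by cutting close to the protein. For your readout, it can do the opposite.

Every specifically precipitated fragment straddles a crosslink, so the strand of a read tells you on which side the protein lies. Tn5 makes new ends of both orientations on both flanks, and the outer pieces probably stay attached through washing. It also tends to select longer molecules and has sequence preferences of its own. Correcting for its 9 bp duplication will not separate the strands again.

Here is the plan I would follow.

1. Shorten your fragments, and use identical sonication for all replicates. Those breakpoints limit your precision.
2. Immunoprecipitate, elute, undo the crosslinks and purify the DNA.
3. Repair the ends, add A-tails, join adapters with T4 DNA ligase and add indexes by PCR.
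4. Get rid of adapter dimers while saving the short inserts, with gel purification if necessary. Sequence paired-end to see the actual insert sizes.
5. Pile up 5′ ends by strand at strong motifs with no close neighbors. Examine 2 kb as well as 200 bp, because a tight window conceals shoulders. Expect a broad forward lobe on the left and a reverse lobe on the right.
6. On a pilot library, remove background and compute (forward ends left + reverse ends right)/(total ends in the window). Well-separated strands score near 1, and fully mixed strands score 0.5.
7. Read the lobe spacing d from the plots. Slide forward ends right by d/2 and reverse ends left by d/2, then smooth and take the maximum.
8. Choose a motif-assignment tolerance from summit-to-motif distances and replicate scatter. Report motifs closer together than that as unresolved.

The drawbacks of tagmentation are documented for only a few factors, and their mechanisms remain proposals, so let your pilot establish your accuracy. Near-base positions would require something like ChIP-exo.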